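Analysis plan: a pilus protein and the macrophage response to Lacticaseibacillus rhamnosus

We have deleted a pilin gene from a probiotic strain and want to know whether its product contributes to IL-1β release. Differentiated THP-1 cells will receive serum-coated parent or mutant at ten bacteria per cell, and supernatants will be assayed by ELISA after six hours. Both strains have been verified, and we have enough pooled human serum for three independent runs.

Wells given equal numbers of bacteria can end up with unequal intracellular doses. A deletion may increase ingestion, especially after serum opsonization. If release is proportional to load, twice the uptake will conceal half the activity per bacterium, however well the replicates agree. Yet extracellular bacteria can also trigger IL-1β, and opsonization can itself suppress it, so our conclusion will depend chiefly on step 6.

1. We will run both strains with and without opsonization in each experiment, plate the inocula, and compare growth in the infection medium.
2. After a brief spin and 30 minutes of uptake, we will apply antibiotics for an hour, having confirmed that they kill both strains outside cells.
3. We will wash, gently lyse, and count colony-forming units (CFU). Percent uptake is 100 × intracellular CFU / inoculum CFU.
4. Parallel wells kept in antibiotics will each supply IL-1β and CFU at six hours. Percent survival is 100 × later CFU / initial intracellular CFU.
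5. Because plating misses rapidly killed bacteria, we will stain with one color before permeabilization and another afterward. Internal bacteria carry only the second.
6. For both strains in both serum conditions, we will measure release with cytochalasin D or vehicle, verifying by staining that uptake is blocked. If the block fails, we will titrate the inocula and compare matched intracellular loads.

Equal release with more mutant inside will suggest a masked contribution only if blocking lowers release or a deficit emerges at matched loads. If a verified block changes nothing, we will not invoke uptake. A deficit confined to unopsonized wells will not suffice, nor will IL-1β divided by CFU, which assumes linearity.

If uptake, survival, and release all match, we will report no detectable contribution at comparable load, noting that redundant stimuli could conceal one. Without usable uptake data, the pilin's contribution will remain unresolved.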